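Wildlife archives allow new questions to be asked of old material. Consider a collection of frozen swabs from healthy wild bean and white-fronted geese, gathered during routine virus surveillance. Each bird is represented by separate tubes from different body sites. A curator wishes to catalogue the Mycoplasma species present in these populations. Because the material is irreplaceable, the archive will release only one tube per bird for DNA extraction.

Most investigators would request the oropharyngeal tubes, since the best-known avian mycoplasmas inhabit the airways. In geese, this would consume precious material and produce an almost empty catalogue. Their mycoplasmas are associated chiefly with the cloaca and reproductive tract, and carriage there is common outside farms and in the absence of disease. As a rough guide, a majority of cloacal samples may be positive, against only the occasional throat sample. The cloacal tube is therefore the one to request.

1. Check the collection records. The ideal specimen is a sterile synthetic swab inserted 1–2 cm into the vent and rotated against the wall. Droppings should not be assumed equivalent.
2. Prefer swabs kept cool in PCR-compatible medium and frozen on the day of collection at −20 °C or below. These criteria reflect customary practice.
3. Extract DNA and perform a genus-specific 16S rRNA PCR, including an internal amplification control to reveal inhibition by faeces.
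4. Examine positives with specific assays, first for M. anserisalpingitidis and then for M. anseris, M. anatis and M. cloacale.
5. Sequence the 16S product wherever these assays give no identification. Discarding such samples as false positives would exclude unnamed species from the catalogue.
6. Corroborate several M. anserisalpingitidis identifications by sequencing a portion of rpoB.
7. Tabulate positives as a fraction of birds tested for each host species and anatomical site.

The preference for the cloaca has a narrow evidence base, and yields may vary with population, season and storage. If the archive will release both tubes from a few birds, the choice can be tested by counting how often each site alone is positive. Earlier negative results from throat material should not be read as showing that carriage was rare.

The finished catalogue records the presence of DNA and cannot establish disease or transmission. The same choice of tube should not be assumed for unrelated birds or for cases of respiratory illness.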